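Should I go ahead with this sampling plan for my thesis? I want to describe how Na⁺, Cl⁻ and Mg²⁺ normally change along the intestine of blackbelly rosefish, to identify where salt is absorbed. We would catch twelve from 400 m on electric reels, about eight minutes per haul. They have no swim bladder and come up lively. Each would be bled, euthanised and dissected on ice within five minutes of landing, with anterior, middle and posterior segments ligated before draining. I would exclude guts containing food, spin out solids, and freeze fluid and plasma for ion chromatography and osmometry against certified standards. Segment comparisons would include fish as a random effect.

The profile I would expect has Na⁺ and Cl⁻ high anteriorly and falling towards the rectum, while poorly absorbed Mg²⁺ climbs as water is withdrawn. Could anything besides normal absorption draw those curves? A hooked fish dragged up 400 m in eight minutes moves at nearly a metre per second, possibly with its mouth held open. Seawater swallowed or forced in could reach the anterior intestine without the usual desalting in the oesophagus. Fresh fluid rich in NaCl would then sit ahead of older fluid rich in Mg²⁺, and I would place intense salt absorption at what was really the boundary between them.

If the profile came out flat, I could not confidently infer little absorption either. A larger influx, or struggling that mixed and expelled gut contents, could have erased a real gradient.

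Lacking a swim bladder spares these fish the damage from expanding gas, but neither that nor their liveliness tells me what they swallowed. Rapid dissection and ligatures limit changes after landing, when the disturbance may already have happened. Excluding fed fish removes dietary salt, and certified standards ensure accurate measurement of whatever fluid is there. The random effect cannot remove a bias shared by twelve similar hauls.

I do not know how much water would pass the pylorus in that time, so this is a risk, but it bears directly on the claim about normal function. Nor would comparison with seawater settle it, because partial contamination looks much like partly processed drinking water. The fish need time to replace that fluid, and their good condition makes recovery plausible.

I would therefore change the plan before going ahead. Hold the fish unfed for about three days in dark, aerated seawater at their capture temperature and salinity, then sample as described, reporting the results as those of recovered, fasted fish at surface pressure. When locating absorption, interpret Na⁺ and Cl⁻ relative to Mg²⁺ as an approximate water marker, since salt and water can leave together with little change in concentration.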